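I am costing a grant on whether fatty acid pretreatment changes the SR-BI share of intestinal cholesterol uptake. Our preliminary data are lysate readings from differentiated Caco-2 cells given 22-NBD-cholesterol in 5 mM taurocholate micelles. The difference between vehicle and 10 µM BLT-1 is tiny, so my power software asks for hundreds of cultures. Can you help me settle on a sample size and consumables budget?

Budget for a new tracer pilot before committing to a sample size. Your calculation uses a probe that can conceal SR-BI activity. With this delivery, BLT-1 leaves NBD at about the vehicle value but reduces 21-methylpyrenyl-cholesterol uptake by more than 60%. Hundreds of cultures would probably buy you a very precise null.

1. Obtain the pyrene probe and run it alongside NBD in separate wells. The expected contrast rests on limited evidence, and other labs have mixed findings, so confirm it in your cells.

2. Establish carrier dependence. Supply 5 µM probe for three hours in lipid mixtures with either 2 or 5 mM taurocholate. Expect the higher level to boost pyrene more than tenfold and NBD only modestly.

3. Rinse with buffer containing 2 mM taurocholate and dissolve the cells in 0.5% SDS. Quantify against standards prepared in lysate, with excitation/emission at 330/400 nm for pyrene and 470/530 nm for NBD.

4. Compare vehicle and 10 µM BLT-1 across independent cultures. A selective pyrene decrease supports specific inhibition. If both signals decrease, test whether the effect survives removal of SR-BI. If neither does, verify the drug and receptor expression.

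5. Cost in ezetimibe and SR-BI or NPC1L1 knockdown if you want NBD as a passive comparator. Its uptake can decline with 50–100 µM ezetimibe in Caco-2 cells and after SR-BI deletion in mouse macrophages, although those effects may be off-target or indirect.

6. Calculate from the responsive tracer. For 80% power at a two-sided 5% level, cultures per group are roughly 16 × (SD/difference)². Your grant asks whether pretreatment changes the BLT-1 effect, so use roughly 32 × (SD/change)² for each of four independent groups. Work with log uptake to compare proportional effects, and confirm small answers in your software.

Multiply the total by your cost per culture, then add the pilot.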